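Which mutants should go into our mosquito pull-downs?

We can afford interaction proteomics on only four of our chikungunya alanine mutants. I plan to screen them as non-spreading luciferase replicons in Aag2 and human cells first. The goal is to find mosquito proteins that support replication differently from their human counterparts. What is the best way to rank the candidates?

Most people would rank by the ratio of mosquito to human signal, but that can favour a construct that has lost its mutation. This happens with a double-alanine chikungunya replicon that gives only background in human cells: mosquito cells look normal, while their replicon RNA can turn almost wholly wildtype in 72 hours. Reversion is the probable source, although trace contamination has not been ruled out. Either way, you could spend your budget explaining the wrong genome's signal.

Use the ratio only to make a shortlist. For each candidate, take Aag2 RNA at 48 to 72 hours, run RT-PCR over the mutated site and check the Sanger traces for double peaks. Include input RNA and a control omitting reverse transcriptase.

Set aside anything showing wildtype, pending a sequenced repeat from a fresh, verified clone. For the rest, require RNA well above a polymerase-dead control by quantitative RT-PCR, and sequence the remaining coding region for compensation. Then consider whether temperature or stronger wildtype amplification in Aag2 explains the gap.

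Give your four slots only to mutants that survive those checks.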